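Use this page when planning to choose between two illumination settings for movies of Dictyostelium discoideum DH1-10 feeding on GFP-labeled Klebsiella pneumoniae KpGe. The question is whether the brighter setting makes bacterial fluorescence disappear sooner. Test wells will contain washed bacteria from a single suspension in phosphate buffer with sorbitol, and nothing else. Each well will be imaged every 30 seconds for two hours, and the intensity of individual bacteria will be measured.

1. Proceed without preparing amoeba cultures. Harvest density matters when timing ingested bacteria: DH1-10 grown in HL5 to 2–5 × 10⁶/mL gives a KpGe fluorescence half-life around 15 minutes, versus a few expected when sparse. These wells hold no amoebae, so that issue cannot arise.

2. Image fresh replicate wells at each setting, because earlier exposure would already have bleached the bacteria.

3. Subtract background and divide by starting intensity, so that different brightnesses can be compared.

4. Choose the dimmest setting that keeps bacteria clearly visible throughout.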